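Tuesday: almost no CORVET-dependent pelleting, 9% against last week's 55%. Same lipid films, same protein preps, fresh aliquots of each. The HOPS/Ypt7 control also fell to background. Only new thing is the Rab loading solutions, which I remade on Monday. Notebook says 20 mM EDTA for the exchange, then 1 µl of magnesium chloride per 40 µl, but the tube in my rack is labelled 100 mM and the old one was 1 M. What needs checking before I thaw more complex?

Check the magnesium first, because it very likely explains everything. Adding 1 µl of 1 M to 40 µl gives about 24 mM, just enough to exceed 20 mM EDTA. The 100 mM stock gives only 2.4 mM, leaving essentially no free magnesium, so neither Rab would hold its GTP. That fits both tethers failing together.

Confirm from Monday's weighing or dilution that the tube really is 100 mM, and that 20 mM is the final EDTA concentration in the exchange. Then make or borrow 1 M magnesium chloride, preferably from a ready-made solution because the solid takes up water. Using 10 µl of the weaker stock supplies the same amount, but dilutes the reaction by about a fifth. Load fresh Rab instead of rescuing Monday's, since nucleotide-free Rabs tend to aggregate.

While you're there, check the other remade solutions. The GTP is the next suspect, so confirm its identity and concentration and use a fresh, neutralised aliquot. The EDTA should have been adjusted to about pH 8, and it's worth spotting a mock loading mix on pH paper after adding magnesium, because chelation releases protons. The assay buffer should also leave about 1 mM magnesium free.

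Then thaw just one aliquot of whichever complex you can best spare. Compare Rab loaded with the 100 mM stock against Rab loaded with 1 M, keeping everything else identical, and include a no-Rab control. Any of last week's loaded liposomes would be a useful extra reference. If 1 M restores pelleting, carry on.

If both stay at background, replace the GTP, EDTA and buffer together, and float the liposomes to see whether the Rab is attached before spending more complex. Once it works, write the stock and final concentrations into the protocol beside the volume.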